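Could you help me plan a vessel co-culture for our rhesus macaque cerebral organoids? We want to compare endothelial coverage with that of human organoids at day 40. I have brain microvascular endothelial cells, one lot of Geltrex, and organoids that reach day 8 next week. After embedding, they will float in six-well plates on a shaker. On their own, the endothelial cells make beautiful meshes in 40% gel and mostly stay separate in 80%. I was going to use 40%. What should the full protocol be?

Begin with 80% Geltrex. Your assay asks whether cells connect inside the gel, but around an organoid the droplet is a temporary carrier. As it degrades and the tissue expands, cells reach the surface, form networks and grow inward. The droplet also has to withstand collection and shaking. Although 60% gives more branching, it already breaks easily, so 40% is a poor bet. Near 95%, expect sparse, wide, discontinuous vessels.

1. On day 8, suspend the endothelial cells in cold endothelial medium at 10 million per mL.
2. On ice, combine 5 µL of suspension with 20 µL of Geltrex per organoid, giving 50,000 cells in 25 µL. Doses of 500,000 or more deposit in layers, and adding cells after gelation gives less stable networks.
3. Embed each organoid on dimpled Parafilm and set for 30 minutes at 37°C. Rinse the droplets gently into anti-adherence-treated six-well plates.
4. Feed with one part endothelial medium to seven parts organoid medium, plus 50 ng/mL VEGF. Use expansion medium for three days without shaking.
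5. Change to the maturation mixture and shake at about 85 rpm, adjusted for your shaker. Replace the medium every three to four days until day 40.
6. Run neighboring concentrations, such as 70% and 90%, alongside, with real organoids and identical handling. Keep 2,000 cells per µL of final mixture.
7. Count intact droplets and follow their area over time. Measure CD31-positive coverage, junction density and free ends, and confirm ingrowth in sections.
8. Go below 80% only if networks on the organoids are inadequate and the softer droplets survive.

The evidence for these concentrations is narrow and comes from human cells, so steps 6 and 7 matter for your species and lot. Visible networks do not demonstrate perfusion or a tight barrier, and inflammatory responses would need separate validation.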